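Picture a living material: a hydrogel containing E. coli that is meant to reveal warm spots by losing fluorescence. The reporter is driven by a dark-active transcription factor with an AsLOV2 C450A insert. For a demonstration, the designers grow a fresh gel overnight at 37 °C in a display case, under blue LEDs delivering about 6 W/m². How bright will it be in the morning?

Probably dim all over. You might expect brightness, because the mutation removes the cysteine that bonds to flavin. But count on that only for brief handling. Multiply irradiance by time: sixteen hours here gives about 350 kilojoules per square metre, enough to push such hybrids into their lit, inactive state. Judging from their heat response, guess a drop of tenfold or more. Gels may differ from liquid cultures, so check an exposed piece against a covered one at the same measured temperature. And grow the gel for your demonstration in darkness.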